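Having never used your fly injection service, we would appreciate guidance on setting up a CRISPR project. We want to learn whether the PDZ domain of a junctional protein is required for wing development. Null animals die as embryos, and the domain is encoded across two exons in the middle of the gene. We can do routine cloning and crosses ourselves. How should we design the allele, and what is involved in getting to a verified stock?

I would make a precise, in-frame PDZ deletion at the endogenous locus using two guides and a repair donor. Simply cutting out both exons risks a frameshift and another null. Choose boundaries at the edges of the PDZ fold using AlphaFold and an alignment, check every isoform, and remove only the PDZ codons. Leave the flanking linkers intact, since they can carry binding sites whose loss you would blame on the PDZ. Keep the intron and splice sites, including a few exonic bases on each side. If the intron is short and has no conserved elements, fusing the exons is simpler.

Sequence the region in the Cas9 injection strain, choosing one with Cas9 on a different chromosome from your gene. Clone guides cutting near each boundary into pCFD5. Build a donor with roughly 1 kb homology arms, disrupted guide sites and a piggyBac-excisable 3xP3-DsRed marker at a TTAA site. Add a small tag if you lack an antibody recognising the remaining protein.

Send clean, fully sequenced midipreps, confirming submission requirements first. A typical injection uses 100 ng/µl guide plasmid and 500 ng/µl donor in about 300 embryos. Cross survivors individually to balancer flies, screen for red fluorescent eyes, and establish two or three lines from independent founders, removing Cas9. Excise the marker with piggyBac transposase before phenotyping, since it may disrupt the gene. Verify by sequencing from outside both arms, exclude donor backbone integration, and check splicing by RT-PCR. Allow four to five months.

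Score wings with the deletion over a null, which avoids homozygosing off-target mutations. Check protein level and junctional localisation too, because an unstable protein would tell you little about the domain. The deletion may itself be embryonic lethal, so plan for wing clones with Ubx-FLP, ideally by editing an FRT chromosome.

If you specifically want to test ligand binding, mutate the carboxylate-binding loop, preferably with a substitution known to preserve the fold. Compare it with the deletion, because a damaged domain left in place can sometimes impair a protein that works without it. If you expect several variants, replace the region with an attP site first and integrate each version there.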